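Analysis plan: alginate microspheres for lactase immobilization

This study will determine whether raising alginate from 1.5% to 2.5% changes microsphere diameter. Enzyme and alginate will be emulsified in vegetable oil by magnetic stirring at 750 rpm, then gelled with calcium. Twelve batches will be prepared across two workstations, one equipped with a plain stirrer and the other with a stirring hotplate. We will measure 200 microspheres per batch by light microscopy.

Stirrer will be an experimental factor, because models at matching settings can give diameters about a third apart. That figure is tentative and may not transfer to alginate, so we will estimate our own. Each stirrer will produce three batches of each concentration, using identical vessels and bars. Treating batches as replicates, we will fit log(mean diameter) = concentration + stirrer + interaction, and report the concentration effect separately by stirrer if it differs. Neither close replicates nor a speed-scaling argument will justify dropping the stirrer term, since neither tests for instrument bias.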